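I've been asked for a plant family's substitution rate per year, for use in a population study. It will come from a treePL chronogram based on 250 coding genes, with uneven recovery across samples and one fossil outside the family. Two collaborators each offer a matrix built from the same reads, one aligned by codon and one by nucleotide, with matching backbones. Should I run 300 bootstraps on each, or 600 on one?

The second option puts all my repeats on one upstream product. Any quirk of its construction would be present every time, so averaging would neither remove it nor show it. I remember that antibody binding scores can perform quite differently depending on which program built the structures, even after averaging, possibly because one program's models are too alike.

My structure builder is the sequence pipeline. Matching backbones are little comfort, because dates come from relative branch lengths. With one matrix, I'd pass on an overconfident rate, and every population split dated with it would inherit that confidence.

So I'll use both. Processing can outweigh bootstrap error in a treePL age many times over, moving it by tens of percent with the same reads and fossil. The evidence is from one family, and doesn't establish which processing gives the true age. Since sample filtering matters too, I'll split each set of 300 among thresholds of 15%, 50% and 80% of genes, keeping the taxa that define the crown and calibration. For each version I'll refit branch lengths, cross-validate smoothing and re-date with the fossil fixed. My colleagues will get all six ages and rates, with their spread labelled as a sensitivity range.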